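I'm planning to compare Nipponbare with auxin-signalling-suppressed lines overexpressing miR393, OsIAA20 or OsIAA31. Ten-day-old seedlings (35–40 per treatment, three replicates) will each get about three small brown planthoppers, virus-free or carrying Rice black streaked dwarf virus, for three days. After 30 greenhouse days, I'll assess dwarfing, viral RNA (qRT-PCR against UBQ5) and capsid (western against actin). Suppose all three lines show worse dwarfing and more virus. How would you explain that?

Well, miR393 lowers the TIR1/AFB auxin receptors, while OsIAA20 and OsIAA31 repress the downstream response. Getting the same result from three constructs at two steps points to the pathway itself. Reduced auxin signalling can shorten plants, but your virus-free groups provide each line's baseline, and the RNA and capsid independently show more virus.

Could the lines simply keep planthoppers alive better and so receive more inoculum? For that to explain it, insects on Nipponbare would have to die or stop feeding before transmitting. But young Nipponbare seedlings are already good hosts, so most insects should last three days, leaving little room for improvement. Transmission takes only hours of feeding or less, and each seedling gets about three insects. After another 30 days, virus levels in infected plants should mainly reflect replication and spread, so modest differences in insect survival are unlikely to produce your pattern.

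I'd conclude that auxin signalling contributes to rice's defence against this virus, and that suppressing it lets more virus accumulate and cause worse disease.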